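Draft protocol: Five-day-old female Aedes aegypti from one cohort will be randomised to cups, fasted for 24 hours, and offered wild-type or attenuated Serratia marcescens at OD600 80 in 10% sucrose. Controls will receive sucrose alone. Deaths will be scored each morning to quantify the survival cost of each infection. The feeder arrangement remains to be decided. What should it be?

Comments: Differences in age or rearing are the usual concern, but randomising one cohort deals with them.

Less obviously, dosing through food invites a stripped-down enclosure, and simplification can remove something an organism needs without anyone noticing. On plain agar, Erwinia bacteria mixed into yeast don't drive fly larvae away as they do on nutrient agar, probably because the bacteria need fresh nutrients.

Here a minimal cup would omit clean water, and the extra deaths would be blamed on infection. Why water helps is untested and the evidence is limited, but expect its absence to shorten life much more with the attenuated strain, making that strain seem too harmful. Provide water, and measure its effect as follows.

1. Fit each cup, including controls, with one sugar feeder and one sterile-water feeder, spaced to prevent wicking.
2. Replace the water daily, and offer no clean sugar alongside bacteria.
3. Run matched no-water cups for every treatment. If space allows only one condition, keep the water.
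4. Plate six guts per group from spare cups on selective agar at 24 to 48 hours, requiring at least four positives in exposed groups and none in controls.
5. Report survival with and without water separately.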